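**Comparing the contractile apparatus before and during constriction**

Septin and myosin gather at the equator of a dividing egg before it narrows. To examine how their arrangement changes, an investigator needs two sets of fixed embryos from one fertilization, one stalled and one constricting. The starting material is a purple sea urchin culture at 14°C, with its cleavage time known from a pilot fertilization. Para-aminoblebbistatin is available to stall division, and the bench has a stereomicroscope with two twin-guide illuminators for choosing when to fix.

The natural first plan is to watch the treated dish under bright lamps, fix half, and wash the remainder to restart division. However, both halves may then contain contracting rings. Notwithstanding the drug's description as photostable, 5–7 minutes of intense white fiber-optic light can end the arrest without any washing. The stalled set must stay dark, while the lamps can supply the constricting set.

1. **Establish the block.** Vortex calcium-free seawater rapidly while adding stock to 100 µM. Half this concentration allows considerable furrowing. Begin treatment about an hour before first cleavage.
2. **Protect the culture.** Wrap it in foil and store it away from lit stages. This precaution matters most. Use solvent-treated siblings to judge timing.
3. **Monitor by sampling.** Examine 200–300 µL briefly under weak transmitted light, and never return it. Elongation or slight equatorial narrowing is expected 20–30 minutes after control cleavage. Two nuclei eventually appear, since the nuclear cycle is only delayed.
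4. **Fix the stalled set.** Take unexposed embryos and work in dim light.
5. **Release the second set.** After controls divide, at about 140–160 minutes after fertilization, photograph a small sample. Leave the drug present and apply all four guides at maximum for 5–7 minutes.
6. **Record and fix.** Photograph again, tally furrows and complete divisions separately, and fix without delay. Constriction begins promptly and may finish.
7. **Verify by staining.** Stalled embryos should have wide bands of clustered myosin, and released furrows should contain concentrated myosin and actin.

Always retain treated embryos in darkness at the same temperature, and monitor warming under the lamps. Support for release is qualitative and confined to this species. Inactivation of the drug is an inference, heat remains a possible contributor, and the effective wavelengths, intensity and yield are undetermined. Each laboratory should therefore test several exposures at its own lamp distance and sample volume to set viewing and release times.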